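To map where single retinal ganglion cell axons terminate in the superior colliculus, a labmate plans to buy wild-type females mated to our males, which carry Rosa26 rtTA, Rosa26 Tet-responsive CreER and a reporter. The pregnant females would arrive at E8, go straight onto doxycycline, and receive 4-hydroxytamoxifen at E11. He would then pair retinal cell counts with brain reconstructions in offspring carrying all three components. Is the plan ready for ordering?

Arrival at E8 is the problem. In this genotype, doxycycline begun after about E5 labels few or no ganglion cells, even with heavy 4-hydroxytamoxifen dosing, leaving him almost no axons to map. He should mate in-house, check plugs, start doxycycline at E2–E4 and keep the E11 injection. That gives sparse, dose-dependent labeling, though sometimes none. Starting at conception allows some recombination without injection. He should shelve the order, pilot E0, E2–E4 and later starts with doxycycline-only litters for each, and adopt one giving usable cells and unlabeled controls.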